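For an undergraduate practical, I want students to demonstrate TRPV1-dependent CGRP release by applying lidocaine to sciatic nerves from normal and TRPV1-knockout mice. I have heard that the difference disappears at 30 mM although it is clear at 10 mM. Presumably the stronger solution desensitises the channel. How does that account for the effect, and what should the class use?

The difference students see equals normal release minus knockout release. At 10 mM, the knockout gives roughly a tenth of normal, leaving a wide gap. At 30 mM, both terms move. Knockout release rises because lidocaine recruits a route requiring neither TRPV1 nor TRPA1, and desensitising an absent channel could not explain that. Normal release also falls, but desensitisation is only a guess at why, so don't teach it as the answer. The two movements close the gap whatever causes the fall. Give the class 10 mM, for the larger normal signal and the clear contrast.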